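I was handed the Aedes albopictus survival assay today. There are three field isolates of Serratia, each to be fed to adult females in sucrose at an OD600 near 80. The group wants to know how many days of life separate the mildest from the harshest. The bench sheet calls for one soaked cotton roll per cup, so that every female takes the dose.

One roll leaves exposed females without clean water, so I would be measuring water restriction too. It could cost the mildest isolate's hosts the most days, shrinking the gap I need. Controls won't reveal it, because their sucrose hydrates them.

I'll provide separate sterile water throughout for all treatments and controls, keep matched cups without it, and plate guts to check infection in both. For each isolate, I'll subtract median survival without water from median survival with it. Evidence across strains is sparse, so I'll report both conditions.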